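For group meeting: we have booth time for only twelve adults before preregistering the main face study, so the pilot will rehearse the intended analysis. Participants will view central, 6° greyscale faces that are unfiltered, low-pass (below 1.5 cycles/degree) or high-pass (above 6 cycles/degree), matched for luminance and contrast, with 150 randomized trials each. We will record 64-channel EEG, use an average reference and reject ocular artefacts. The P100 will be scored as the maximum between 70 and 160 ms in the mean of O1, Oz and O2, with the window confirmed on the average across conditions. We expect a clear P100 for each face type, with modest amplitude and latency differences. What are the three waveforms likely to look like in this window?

Let's start with what reaches the cortex. Across a 6° face, the low-pass image keeps everything below nine cycles per face, and the high-pass image keeps only detail above 36. The unfiltered and low-pass faces share the coarse structure that drives a P100 well, so I'd expect both to peak positively around 100 to 120 ms. With 150 trials, even losing a fifth cuts noise about elevenfold, so those peaks should be visible.

Would the high-pass face just give a slightly smaller version? Matching contrast doesn't make the cortical response equivalent. Fine central patterns above six cycles per degree tend to drive a strong early negativity near the occipital midline, roughly 70 to 120 ms after onset, while the positivity weakens or arrives later. O1, Oz and O2 sit right over it, and boosting the fine detail to match contrast could strengthen it. Average referencing won't remove something that focal.

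So that trace could be going down while the other two go up. Its maximum might then be the window's edge or a late rebound, and we'd report a P100 difference between things that aren't the same component. Would confirming the window on the combined average catch that? Probably not reliably, since two positive waveforms can hide one negative one.

My expectation is therefore two clear P100s and a high-pass waveform dominated by an early negativity, with its P100 small, late or absent at these sites, though labs get mixed results here, and some see an earlier or larger high-pass P100 instead. I'd run the twelve as planned, but inspect each condition's waveform and scalp map, including PO7 and PO8, where a lateral positivity may survive. Then preregister P100 scoring only where a real positive peak exists, with any midline negativity measured separately.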